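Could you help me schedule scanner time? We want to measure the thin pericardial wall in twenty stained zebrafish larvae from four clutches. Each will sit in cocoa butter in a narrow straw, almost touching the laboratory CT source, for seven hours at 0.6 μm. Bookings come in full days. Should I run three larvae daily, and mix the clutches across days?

Every slot in that schedule leaves a flimsy structure beside a warm instrument for a long time. Heat that keeps arriving can distort a specimen during acquisition, and because all specimens get the same exposure, replication and randomisation preserve the error.

In early chick hearts, single-cell layers can soften in outline and collapse under these conditions, probably from radiant heat. I suspect your pericardium could too, though that needs checking in fish. You might finish the week with twenty consistently smeared walls.

Do mix the clutches, but reserve the first day for a spare larva. Wrap its straw in a few close-fitting layers of reflective Mylar, taped away from the field of view, and make sure it rotates freely. Equilibrate and scan it, then unwrap it and repeat. The wrapped scan must come first, as heat damage may last. If shielding helps, that scan should show a sharper, more continuous wall. Try plain thresholding on it, because cocoa butter normally looks featureless at this scale. If the wrap helps, use it on all twenty, and book the remaining days with settling time for each mount.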